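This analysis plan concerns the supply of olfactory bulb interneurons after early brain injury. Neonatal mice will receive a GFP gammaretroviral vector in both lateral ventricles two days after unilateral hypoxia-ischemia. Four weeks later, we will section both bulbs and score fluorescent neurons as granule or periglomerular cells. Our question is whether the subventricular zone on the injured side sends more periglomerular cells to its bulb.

We will size our sampling for a reduced labeled population on the injured side and judge subtype percentages against that total. The vector mainly enters dividing progenitors, which are likely to be depleted at injection. Expansion of the few surviving stem cells is therefore a poor guide to yield.

Because this expectation is extrapolated from sparse rat data, we will first count labeled subventricular zone cells in pilot mice 48 hours after injection. The injured-to-contralateral ratio, R, will set provisional sampling at 1/R times as much injured tissue. Hypoxia-only littermates will test whether the opposite side is a suitable reference.

At four weeks, we will recalculate R from estimated labeled totals per bulb, adjusting for the fraction of tissue sampled. The primary outcome will be bulb R × (injured periglomerular fraction / contralateral periglomerular fraction), with values above 1 indicating more labeled periglomerular cells. Percentages alone cannot answer our question, since losing granule cells would raise the periglomerular share without adding a neuron. We will consider selective death before attributing any shift to changed specification.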